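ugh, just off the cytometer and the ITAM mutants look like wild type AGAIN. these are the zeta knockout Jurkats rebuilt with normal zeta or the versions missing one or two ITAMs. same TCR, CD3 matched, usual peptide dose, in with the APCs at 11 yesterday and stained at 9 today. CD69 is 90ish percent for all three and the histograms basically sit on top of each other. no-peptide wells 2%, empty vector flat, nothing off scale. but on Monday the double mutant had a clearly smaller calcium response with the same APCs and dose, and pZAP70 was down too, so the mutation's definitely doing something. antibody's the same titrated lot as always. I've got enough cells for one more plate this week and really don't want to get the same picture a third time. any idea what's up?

Your assay is most likely saturated because you're reading it too late. CD69 accumulates towards a plateau, so after 22 hours even a weakened receptor has had time to catch up. Calcium and pZAP70 report early signal strength, so Monday's result fits.

Use the last plate for a peptide titration read at about 4 hours. Run eight points in fivefold steps down from your usual dose, in duplicate for all three lines, plus no-peptide wells and empty vector at the top dose. Keep APC numbers fixed and spin briefly so contact starts together. The best time varies, so add usual-dose wells at 2 and 6 hours to check that wild type is above background but still rising. If cells allow, add a matching overnight set, but prioritise the early titration. Compare EC50s and CD69 median fluorescence as well as percent positive. I'd expect the double mutant to shift right, while the single may barely move.

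Save any overnight supernatants for IL-2, which often needs more signal than CD69 and may separate the lines, provided your APCs give costimulation.

If the curves still overlap through their rising portion, and the 2-hour wells match too, the likely explanation is real compensation, since CD3 gamma, delta and epsilon still supply four ITAMs per receptor. In that case, move to a weaker peptide variant or pERK at 5 to 15 minutes, and treat reduced early signalling with preserved CD69 as a result in its own right.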